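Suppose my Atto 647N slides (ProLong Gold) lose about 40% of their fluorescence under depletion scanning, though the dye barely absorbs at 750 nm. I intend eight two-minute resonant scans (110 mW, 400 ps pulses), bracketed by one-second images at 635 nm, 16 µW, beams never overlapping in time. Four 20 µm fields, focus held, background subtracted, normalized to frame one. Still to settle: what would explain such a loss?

Weak absorption has to be weighed against dose. Your scans deliver about 106 J, or roughly 10²⁶ photons per square centimetre over a 20 µm square. A small fraction of thermally excited dye molecules can absorb at 750 nm, and even a cross-section 100,000 times below the peak gives roughly half a million excitations per molecule. Assuming an 80 MHz repetition rate, peak intensity approaches a gigawatt per square centimetre, so two-photon absorption can contribute too.

The readout could also bleach the dye, since 635 nm is strongly absorbed. However, nine images total only 0.14 mJ, giving roughly 50,000 excitations per molecule. A 40% loss would require a bleaching yield near one in 100,000, whereas a protected Atto 647N molecule should be nearer one in a million or better. That suggests a few percent at most. Separating the beams in time also means that the nanosecond singlet states created by the readout are gone before depletion starts.

The mountant and its surroundings deserve a look as well. Cured ProLong Gold restricts diffusion, and its antifade may influence triplet and radical lifetimes, so some loss could be reversible darkening. It is unlikely to account for most of a loss that accumulates over sixteen minutes. Heating is a weaker candidate, because the mountant, glass, oil and unpigmented specimen absorb very little at 750 nm, and the beam keeps moving.

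The likeliest explanation is therefore real photobleaching by the 750 nm beam itself. Rare hot-band absorption, with some two-photon absorption, excites the dye. Although stimulated emission returns most molecules safely, some absorb further 750 nm photons from the singlet or triplet state and reach higher, reactive states that destroy them. Your measurement supports that attribution, though separating the routes would take a power series, in which a steeper than linear dependence would indicate multiple absorption steps.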